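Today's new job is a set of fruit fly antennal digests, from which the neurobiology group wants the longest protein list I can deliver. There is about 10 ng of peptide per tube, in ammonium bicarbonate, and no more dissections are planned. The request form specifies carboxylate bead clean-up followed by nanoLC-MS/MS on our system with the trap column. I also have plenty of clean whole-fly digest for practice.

With so little peptide, I need protection against surface losses. SDS tempts me, but 1% could cost three quarters of my identifications here, although 250 ng samples tolerate 5%. Polyethylene glycol (PEG) can more than repay the clean-up losses. I will blend PEG 200, 400, 600, 3000, 4000 and 8000 equally, at 2% total, and dilute that twentyfold into each digest. Then I will bind in 95% acetonitrile, wash and elute normally. This is unproven for flies, so I will first try 0, 0.01 and 0.1% on triplicate 10 ng practice aliquots against unprocessed digest.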